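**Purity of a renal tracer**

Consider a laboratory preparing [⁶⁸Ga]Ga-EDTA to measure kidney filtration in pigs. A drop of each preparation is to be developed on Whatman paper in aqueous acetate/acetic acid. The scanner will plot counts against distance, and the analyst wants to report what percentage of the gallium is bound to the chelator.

Peak areas measure purity only when the species separate. In gallium citrate assays on this system, unbound ⁶⁸Ga can form a second, fast peak that is mistaken for product. The behaviour varies among laboratories, so test it for the EDTA assay too. Spot generator eluate on one strip and tracer on another, with your routine paper, buffer and technique. Retain the method if no eluate activity appears at the tracer's position. If any does, move to iTLC-SG in acetate, rerun both controls, and adopt that system once they separate.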